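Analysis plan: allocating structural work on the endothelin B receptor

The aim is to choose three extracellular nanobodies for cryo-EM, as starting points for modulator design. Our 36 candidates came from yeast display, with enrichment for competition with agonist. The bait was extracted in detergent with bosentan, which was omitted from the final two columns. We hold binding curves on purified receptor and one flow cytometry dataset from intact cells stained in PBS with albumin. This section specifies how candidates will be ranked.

Restain all 36 candidates with and without receptor ligands, above all bosentan, before ranking any of them. A clone selected on nominally empty receptor may bind the cell surface only when a particular drug occupies the pocket, for instance because it touches both drug and protein. Ranking on the existing stain could exclude the very modulators we want to image.

Conditions will comprise vehicle, bosentan, any ligand added during expression, an agonist, and at least two further antagonists of different size and substitution. If capacity runs short, vehicle and bosentan take priority. A related compound cannot replace bosentan, since one altered group can eliminate recognition.

Cells will receive 10 µM ligand for 30 minutes at 4°C, followed by an equal volume of nanobody, giving 250 nM for one hour. Occupancy, calculated as L/(L + Kd) at the diluted ligand concentration L, must remain near 99%, so any ligand with a Kd above about 50 nM will be dosed higher. Washes, secondary stain, and acquisition buffer will all contain saturating ligand, normally 5 µM.

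Analysis will be gated on a separate tag reporting surface receptor. The initial cutoff will be fivefold above receptor-negative cells given the same compound, in any condition. Hits will be labeled ligand-independent, ligand-blocked, or ligand-dependent. Candidates that never stain will remain unassigned pending tests on permeabilized cells.

Dependent hits will be confirmed by titration with and without their partner drug and then enter the ranking as possible allosteric modulators. We will titrate the partner antagonist against fixed agonist, with and without nanobody. We will also measure radioligand dissociation, especially for tight ligands, because slower release may not show in signaling. Any such clone chosen for cryo-EM will be prepared with its drug.

Evidence on how often this behavior occurs is thin, so the budget assumes no particular number of recovered candidates.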